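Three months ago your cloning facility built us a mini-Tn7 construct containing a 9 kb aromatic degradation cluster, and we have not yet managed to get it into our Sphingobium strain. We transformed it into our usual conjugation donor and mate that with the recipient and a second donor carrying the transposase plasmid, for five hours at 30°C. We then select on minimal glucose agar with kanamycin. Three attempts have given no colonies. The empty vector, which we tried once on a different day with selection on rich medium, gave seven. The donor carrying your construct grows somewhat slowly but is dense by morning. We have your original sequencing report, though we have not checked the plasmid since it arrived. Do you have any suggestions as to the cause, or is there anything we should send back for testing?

My best bet is that the mating is too inefficient. Seven colonies with the empty vector is already very low, so a larger construct and selection on minimal medium could easily take you to zero. That control also differed in day and medium, so it cannot yet implicate the insert.

Grow both donors to an OD600 of about 0.5, wash away the antibiotics, and mix with actively growing recipient at 1:1:2. Mate overnight at 30°C on a filter on rich agar, adding 0.3 mM DAP if your donors need it. Recover for two to three hours in broth, then plate everything across several plates and allow a week.

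Also try adding one part of a fourth strain carrying a conjugal helper such as pEVS104, which can improve Tn7 recovery even when the donors already have RP4 transfer genes. It helps in the related Novosphingobium, but your strain may differ, so mate with and without it. Use a host you can counterselect like the donors, since pEVS104 confers kanamycin resistance.

The selection medium is my next suspect. Check that one of your seven colonies, once confirmed by glmS junction PCR, forms single colonies on your minimal kanamycin plates. Preferably, select on the rich medium that worked. Remove donors by omitting DAP if they require it, or with streptomycin if your Sphingobium is resistant, as many are, and both donors are sensitive. S17-1 is resistant.

The third possibility is that the cluster burdens the donor and has picked up deletions. Slow growth alone is unremarkable with a plasmid this size, but digest or whole-plasmid sequence a miniprep from the culture you actually mate, and check the transposase plasmid too. If it has changed, retransform from the original DNA and grow at 30°C.

To separate these in one experiment, run construct and empty vector side by side and plate each on both media. Low counts throughout point to the mating or transposase supply, colonies only on rich medium point to the plates, and plenty with only the empty vector points to the construct.

There is no need to return anything yet. If only the construct fails, send us that miniprep, the donor and some original DNA. Should it prove intact, the cluster may be toxic in Sphingobium, and I would rebuild it with an inducible promoter.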